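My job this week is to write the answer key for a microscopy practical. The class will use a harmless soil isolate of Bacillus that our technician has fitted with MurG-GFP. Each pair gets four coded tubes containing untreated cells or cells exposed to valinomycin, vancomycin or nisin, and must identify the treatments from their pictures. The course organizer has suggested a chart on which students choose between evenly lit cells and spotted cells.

I can't key valinomycin as the evenly lit tube. In Bacillus subtilis, losing the potential pulls fluid membrane domains together, and MurG travels with them. All three drugs give large spots, so my chart has to ask what surrounds those spots.

Many small foci alone will mean untreated cells. Large foci accompanied by small ones will mean valinomycin. Large foci without small ones will mean vancomycin, unless the cytosol also lights up, which will mean nisin.

These are qualitative patterns with inferred explanations, and our isolate may differ, so I'll rehearse first. I'll use rich medium at 30°C, cultures near OD600 0.3, and doses giving 50–70% slower growth without lysis. Valinomycin starts around 10 µg/mL in 300 mM KCl, with its own salt-matched control. I'll view phase-dense cells at 10 and 30 minutes, expecting the earlier time to preserve more of valinomycin's small foci.

The key will add that establishing an unknown drug's mechanism takes DiSC3(5) with GFP-MinD for depolarization, and GFP-MreB movement for wall synthesis.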